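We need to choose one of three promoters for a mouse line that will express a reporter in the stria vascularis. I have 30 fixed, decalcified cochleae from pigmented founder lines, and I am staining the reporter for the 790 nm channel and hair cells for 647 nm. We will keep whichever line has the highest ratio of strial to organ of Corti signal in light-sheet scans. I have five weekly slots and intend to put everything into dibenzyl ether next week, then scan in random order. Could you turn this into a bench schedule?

The most important change is to clear only six cochleae at a time. Once a cochlea has spent one to two weeks in dibenzyl ether (DBE), its stria starts to fluoresce regardless of staining, at 647 nm and most consistently at 790 nm. That light keeps increasing and can exceed your reporter, however stable the dye. Random order will not remove it, nor will subtracting adjacent tissue. You could keep a line whose apparent strial specificity arose in the tube.

1. Assign two cochleae per promoter to each slot. Add controls without primary antibody on the same schedule.
2. Stagger the staining, or keep stained, uncleared cochleae in PBS with azide, dark at 4 °C. That hold is untested, so watch for weaker staining in later batches.
3. Keep every incubation off the rocker, because agitation can tear the organ of Corti. An occasional inversion is enough while dehydrating.
4. Trim spare bone and vessels. Embed in 1% low-melt agarose with the modiolus perpendicular to the optical path.
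5. About three days before each slot, pass that batch through 20, 40, 60, 80 and 100% ethanol, an hour apiece, then fresh 100% overnight.
6. Give it three hours in two parts dichloromethane to one part ethanol, two 15-minute changes of pure dichloromethane, and about a day in DBE.
7. Scan within the week. If the chamber holds ethyl cinnamate, equilibrate in that for at least an hour.
8. Before ranking promoters, plot each region's intensity against days stored, channel by channel. A strial rise in controls means that storage was too long.

If bookings are unreliable, move all samples straight from ethanol into ethyl cinnamate at least overnight, and keep them dark at room temperature. First confirm that the reporter shows through the extra pigment. Expect several weeks of stability, but rely on your controls, as these timings are qualitative and come from one pigmented strain.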